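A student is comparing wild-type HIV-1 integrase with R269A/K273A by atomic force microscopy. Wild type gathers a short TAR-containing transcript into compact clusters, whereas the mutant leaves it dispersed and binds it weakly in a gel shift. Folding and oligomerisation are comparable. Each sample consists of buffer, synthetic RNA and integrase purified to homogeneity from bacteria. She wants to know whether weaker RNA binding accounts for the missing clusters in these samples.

Begin with how an image arises. A substitution changes the protein's own properties or its contacts with other molecules in the sample, and those changes alter clustering. The candidate explanations are therefore limited by what is present.

In human cells or virions, the candidates would include INI1/SMARCB1, which needs the same C-terminal residues as RNA. R269A/K273A impairs both interactions similarly, so a defect there could not be assigned to RNA alone. These samples contain only integrase, RNA and buffer. There is no INI1 contact to lose, and measuring one would not change the interpretation.

That leaves folding, self-association and RNA binding. The first two are controlled, so the usual analysis follows. With protein in excess and approximately simple binding, RNA occupancy is P/(Kd + P), where P is the protein concentration. Estimate Kd for each protein by titration, then plot the clustered fraction against occupancy. If reduced occupancy explains the defect, the two proteins should follow roughly one curve.

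She can go ahead and attribute the missing clusters in this mixture to impaired RNA binding.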